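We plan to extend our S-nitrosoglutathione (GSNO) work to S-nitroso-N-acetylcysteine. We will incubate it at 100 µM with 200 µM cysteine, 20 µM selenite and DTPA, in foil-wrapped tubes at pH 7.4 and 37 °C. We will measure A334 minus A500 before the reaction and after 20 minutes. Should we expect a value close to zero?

Breakdown by room light would be most people's concern, but your foil prevents that.

I would ask instead what else will be in the light path by then. Material that develops during an experiment can shift an optical reading independently of the analyte. In bacterial droplets, oxygen-starved cells settle and obscure an oxygen-sensing dye, so an airless region reads as oxygenated.

Your candidate is the broadly absorbing material generated from selenite and thiol. I suspect that it will hold the value above zero and make your compound seem resistant.

With GSNO, cysteine and about 10 µM selenite, decomposition finishes in around five minutes, but absorbance then recovers to a plateau that can suggest half remains, despite A500 subtraction. Your compound's timing may differ, so scan every 30 seconds for 30 minutes, and run selenite plus cysteine alone to look for product absorbance. If the trace turns upward, use its minimum for a lower bound on decomposition, and inspect the spectra for loss of the band near 334 nm.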